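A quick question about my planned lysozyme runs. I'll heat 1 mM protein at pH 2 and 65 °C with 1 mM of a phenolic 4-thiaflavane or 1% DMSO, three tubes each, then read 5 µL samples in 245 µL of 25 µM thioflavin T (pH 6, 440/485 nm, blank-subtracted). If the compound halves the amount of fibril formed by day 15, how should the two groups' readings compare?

In the heated tube, lysozyme unfolds, is partly cleaved by acid, and ends up as fibrils, soluble species or non-fibrillar aggregates. Thioflavin T reports mainly the fibrils. These can settle or clump, so each tube needs resuspending before sampling. The 50-fold dilution then gives 20 µM total protein, at most 20 µM compound and about 25 µM dye. Mature fibrils should survive the brief transfer to pH 6.

The compound travels with them and could absorb light. However, a phenolic thiaflavane has no extended chromophore and absorbs mainly in the ultraviolet. Halving the signal would require an absorbance of roughly 0.3 at the working wavelengths, implying an extinction coefficient of roughly 15,000 per molar per centimetre or more. That is implausible for the parent compound. Coloured oxidation products could form over 15 days, but pH 2 slows phenol oxidation, and partial conversion should contribute only a few hundredths of an absorbance unit after dilution.

The compound could also displace dye from the fibrils. That would require it to occupy the same sites with an affinity comparable to that of thioflavin T. This is possible, but nothing given suggests it for a neutral, nonplanar molecule present at a lower concentration than the dye. Adding 20 µM compound to control fibrils just before reading would check it easily.

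The treated samples should therefore give about half the blank-subtracted fluorescence of the DMSO controls at day 15, since half as much fibril reaches the same dye solution.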